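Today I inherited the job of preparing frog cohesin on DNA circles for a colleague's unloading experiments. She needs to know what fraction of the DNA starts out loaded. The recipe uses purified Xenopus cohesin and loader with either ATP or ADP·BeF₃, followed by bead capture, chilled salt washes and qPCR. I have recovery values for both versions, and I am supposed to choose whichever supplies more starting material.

These qPCR signals arise whenever protein encloses a circle securely enough to survive washing. A loaded ring does that, but so does the channel formed between loader and Smc3 before hydrolysis. The analog could therefore give me plenty of DNA with hardly any completed loading. Cutting the circles would settle nothing, because linear DNA escapes from both enclosures.

I need to compare the recipes after warm salt has removed the intermediate. I will split each washed sample, including a no-nucleotide control, in 750 mM NaCl buffer without ATP or analog. Half gets 60 minutes at 32°C while half waits on ice. After another cold wash and a low-salt rinse, I will elute, double the amount from the warm half and divide by input. Her number is that value compared with background.

I cannot assume that timing established with fission yeast suits frog proteins. I will sample several times, looking for analog retention to fall and level off while ATP retention persists. I will also check the beads for cohesin and the supernatants for intact circles.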